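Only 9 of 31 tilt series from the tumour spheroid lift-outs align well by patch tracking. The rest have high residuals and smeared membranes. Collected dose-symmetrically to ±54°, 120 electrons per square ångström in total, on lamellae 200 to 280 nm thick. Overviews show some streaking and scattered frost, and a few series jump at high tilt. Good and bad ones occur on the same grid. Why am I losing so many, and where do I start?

My best bet is that patches are tracking frost and curtains instead of the weak cellular contrast. Lamella movement comes next, especially where series jump, followed by thickness. Your dose and tilt scheme are reasonable.

Start by realigning three bad series. Remove jumping or obscured tilts, bin to about 1 nm per pixel, low-pass filter, and use roughly 400 nm patches, deleting tracks on frost or streaks. If that fails, try ±40° or AreTomo with local alignment.

Then compare all 31 by position and thickness. Failures near cracks or free edges, with blur within movie frames, suggest movement and call for firmer attachment and narrower windows. If they cluster above 250 nm, thin to 150 to 200 nm. Sharp images that jump suggest acquisition tracking errors, so choose cleaner tracking areas.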